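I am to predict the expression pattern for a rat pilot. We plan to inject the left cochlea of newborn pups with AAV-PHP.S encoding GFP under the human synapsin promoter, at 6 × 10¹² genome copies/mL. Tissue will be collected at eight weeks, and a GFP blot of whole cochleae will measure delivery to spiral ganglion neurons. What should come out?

Nothing here identifies the expressing cells except the promoter. Its reputation comes from the tissues where people have looked, and an unfamiliar organ may hold cells that were never tested. Whatever those cells make gets booked to the intended population.

I remember this from cultured retina. The area stained for a neuronal tubulin is taken as axon growth, but after loss of blood supply more glial cells crawl out, some carrying the same protein, and regrowth can be exaggerated.

My blot is as blind to cell type as that area measurement. If sensory cells make GFP, the band will overstate neuronal delivery.

There is a particular reason to suspect them. In gerbils injected at about a week old, this capsid and promoter label most inner hair cells along with the neurons. Rats may differ, so my prediction of two positive populations needs checking. I'll reserve cochleae for 220 µm vibratome sections perpendicular to the modiolus, which keep a row of hair cells together with its neurons. After staining for GFP, calretinin and parvalbumin, I'll count positive and total hair cells per 100 µm of row, and neurons per ganglion volume.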